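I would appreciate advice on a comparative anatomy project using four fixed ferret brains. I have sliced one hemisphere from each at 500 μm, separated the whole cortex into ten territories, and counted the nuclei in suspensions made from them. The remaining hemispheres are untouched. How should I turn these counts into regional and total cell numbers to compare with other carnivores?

Count the untouched cortices first, without slicing them, keeping the same borders and white matter treatment. Sectioning and subdividing can cost nuclei even when nothing looks missing, sometimes a quarter or more in mice, so simple addition could make ferrets seem short of cells.

For each ferret, calculate F = intact count / sum of ten territories. Multiply its territories by F before averaging, and report the raw values and factors. This presumes equivalent hemispheres and proportionally even loss. Do not borrow the mouse factor of roughly 1.4 for larger brains and thicker slices.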